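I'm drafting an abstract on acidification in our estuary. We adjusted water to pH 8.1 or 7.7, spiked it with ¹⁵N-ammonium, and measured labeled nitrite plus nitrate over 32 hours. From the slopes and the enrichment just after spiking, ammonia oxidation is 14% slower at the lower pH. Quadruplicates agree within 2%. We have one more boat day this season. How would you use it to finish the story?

Slopes like yours arise from two things multiplied together: the oxidation rate and the share of ammonium carrying ¹⁵N. That share shrinks as plankton regenerate unlabeled ammonium. Were it to decay to 70% of its initial value in controls and 50% at low pH, identical oxidation would look about 14% slower, with nearly straight lines and matching quadruplicates.

Use the boat day for an estimate that bypasses ammonium labeling. At each pH, run ¹⁵NO₂⁻ plus unlabeled ammonium beside ¹⁵NH₄⁺ plus unlabeled nitrite, keeping additions equal. Take four time points from zero onward for the amounts and isotopic composition of nitrite and nitrate, stripping nitrite from nitrate samples with sulfamic acid.

In the nitrite series, let f be nitrite's mean labeled fraction. Nitrite oxidation, R, equals Δ[¹⁵NO₃⁻]/(f × Δt), and ammonia oxidation equals Δ[¹⁴NO₂⁻]/Δt + (1 − f) × R. Confirm that ¹⁵N in nitrite plus nitrate is conserved. Ideally, also follow ammonium's enrichment in the other series and divide by its time average.

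A decrease this small can disappear under that check. Evidence on how often is thin, and no general correction factor exists, so keep "inhibition" out of the abstract until your own comparison supports it.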